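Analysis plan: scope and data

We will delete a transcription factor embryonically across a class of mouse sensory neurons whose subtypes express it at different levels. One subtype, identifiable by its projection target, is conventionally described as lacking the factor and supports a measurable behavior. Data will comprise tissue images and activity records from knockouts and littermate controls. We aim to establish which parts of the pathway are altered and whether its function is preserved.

Primary comparison. The nominally negative subtype will be analyzed as fully as the others and will not serve as an internal control. Omitting it could hide a phenotype, and normalizing to it could distort every other estimate. This happens in mouse retina, where embryonic Brn3b deletion from melanopsin cells shrinks M1 cells classed as Brn3b-negative. Because neither an effect nor its direction is established for other factors, our tests will be two-sided.

Identification and anatomy. We will first label the subtype retrogradely from its target, so that recognizing it does not depend on the deleted gene. We will count labeled cells and compare soma and arbor dimensions between genotypes at matched anatomical positions, with the animal as the unit of replication. Morphology will be assessed even if counts agree, since cells can persist at a different size.

Behavior. In addition to recording whether each animal performs the behavior, we will quantify its strength, timing and consistency. A pass or fail score would give a weakened response the same mark as a normal one.

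Expression. Control and knockout tissue will undergo in situ hybridization in a single batch. If tissue from a factor-driven ablation line is available, its surviving cells will be included. Signal will be quantified per labeled cell, with the knockout defining background. We will confirm deletion beforehand, because incomplete excision would raise that background and conceal weak expression.

Interpretation. The subtype will remain in the primary comparison under every outcome. If most control cells exceed background, we will reclassify it as low-expressing and test dependence by deletion restricted to that subtype. If only some do, we will analyze it as a possibly mixed population. If none do, we will report expression as undetected and pursue earlier expression or indirect effects as explanations for any phenotype.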